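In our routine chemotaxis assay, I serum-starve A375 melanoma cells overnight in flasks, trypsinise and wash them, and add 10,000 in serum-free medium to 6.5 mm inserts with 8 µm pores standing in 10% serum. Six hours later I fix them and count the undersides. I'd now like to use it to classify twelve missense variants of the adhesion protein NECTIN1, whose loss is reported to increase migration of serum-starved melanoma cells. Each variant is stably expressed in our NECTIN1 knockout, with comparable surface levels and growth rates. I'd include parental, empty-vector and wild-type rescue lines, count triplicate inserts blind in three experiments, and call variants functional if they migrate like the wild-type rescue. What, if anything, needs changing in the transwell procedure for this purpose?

The classification requires that differences between lines reflect the variants, and that the assay give working NECTIN1 an opportunity to restrain migration. The first requirement is well covered. The background is shared, surface levels and growth are comparable, counting is blind, and six hours allows little proliferation.

The second rests on a routine chemotaxis assay being suitable for an adhesion protein. NECTIN1 acts chiefly by binding partners on neighbouring cells. A 6.5 mm insert has an area of about 33 mm², so 10,000 cells gives 300 per mm², or a spacing of nearly 60 µm. Cells 15 to 20 µm across would mostly start without touching a neighbour. Any junctions formed during starvation are destroyed by trypsinisation, which may also cleave surface NECTIN1, and cells can then cross the membrane before making new contacts.

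Starvation and cell contact therefore coincide in the flask, while migration is measured largely in isolated cells. An adhesion-defective variant could migrate like wild type and be called functional. The empty-vector and rescue controls would expose a complete loss of separation, but would not repair it. Even if those controls differed, a difference among isolated cells need not report the adhesive function that a missense variant may have lost.

The procedure should therefore be changed so that cells migrate out of established contacts. Let them attach to the inserts as a near-confluent layer, starve them there overnight with serum-free medium in both chambers, and start the six hours by adding 10% serum below, without further trypsinisation. Fix parallel inserts at that moment to account for overnight crossing, and confirm that empty vector and wild-type rescue separate clearly in this format before classifying the twelve variants.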